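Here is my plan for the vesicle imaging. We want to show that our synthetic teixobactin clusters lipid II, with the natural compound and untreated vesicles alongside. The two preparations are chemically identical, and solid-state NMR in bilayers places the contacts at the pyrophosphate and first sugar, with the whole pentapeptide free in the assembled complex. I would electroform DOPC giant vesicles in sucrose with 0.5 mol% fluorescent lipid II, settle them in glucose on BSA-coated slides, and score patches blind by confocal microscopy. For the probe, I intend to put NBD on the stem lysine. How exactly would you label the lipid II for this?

The stem lysine is the conventional place for a lipid II label, and one would expect teixobactin to tolerate it. For that to fail, the dye would have to block either initial binding or the packing of complexes into larger assemblies. Packing is the more plausible problem, since a group outside the binding site can still become buried on oligomerization. But your NMR describes the assembled complex in bilayers, and the whole pentapeptide remains free there. The two preparations are also chemically identical, so there is no analogue with different contacts to account for.

Might the label instead create patches or hide them? NBD is small, and at 0.5 mol% in fluid DOPC I would not expect it to drive domain formation, which your untreated vesicles would reveal anyway. It can self-quench when crowded and is sensitive to its surroundings, so brightness may understate enrichment. That matters more for counting molecules than for scoring patches blind. Moving the dye looks worse, because the first sugar and pyrophosphate form the binding site, while labeling the tail would alter the membrane anchor.

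The chemistry favors your choice too. In the lysine form of lipid II, the side chain at position three carries the only free primary amine, since the first alanine is joined to muramic acid and both sugars are acetylated. An amine-reactive dye should therefore give one defined product.

I would go ahead, with good confidence, using a single NBD on that lysine's epsilon amine. React UDP-MurNAc-pentapeptide with NBD chloride in mildly basic buffer, purify it, and convert it with MraY and MurG in the presence of undecaprenyl phosphate and UDP-GlcNAc. Purify the resulting lipid II, confirm its mass, and mix it into the DOPC at 0.5 mol% before electroforming as you planned.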